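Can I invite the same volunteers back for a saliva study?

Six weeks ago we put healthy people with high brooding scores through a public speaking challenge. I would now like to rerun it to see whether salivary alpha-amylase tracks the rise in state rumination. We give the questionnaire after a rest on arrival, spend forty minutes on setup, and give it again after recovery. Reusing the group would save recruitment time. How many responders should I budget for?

Budget for almost none, measured as reliable increases over arrival, even if around 40% responded originally. Pulse, stress and negative mood can rise again without rumination following. New volunteers are safer.

If you reuse people, also rate rumination immediately before the speech, and compare the final score with both baselines, keeping visits separate. Something like a third may end reliably below arrival, but scores can sag during setup and hide a rise, so check both before deciding that the response vanished or reversed. These estimates come from one laboratory, so pilot first.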